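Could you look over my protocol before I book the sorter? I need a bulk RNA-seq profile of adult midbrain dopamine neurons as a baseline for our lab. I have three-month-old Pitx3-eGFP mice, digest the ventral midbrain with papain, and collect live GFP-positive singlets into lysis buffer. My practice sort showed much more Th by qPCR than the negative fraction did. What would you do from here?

Require a second marker of identity before you pool anything. Cross in Dat-Cre with a red Cre reporter, gate on scatter, singlets and live nucleated cells, and collect those that are both green and red. Pitx3 also labels mostly medial Dat-low neurons, about half of which are not dopaminergic. Dat-low cells can go from around a tenth of labelled cells in tissue to most of an adult sort, possibly because long-projecting dopamine neurons survive poorly. Viability gates will pass them. Dat-Cre largely spares them, but validate that as follows.

1. State your target. Choosing Dat-high cells leaves out Th-positive, Dat-low subtypes.

2. Count reporter, TH and Slc6a3 (Dat) overlap in sections from three-month-old mice, covering the whole midbrain and its midline.

3. If the cross is impossible, index-sort and sequence single cells. Sum counts per mouse from clusters co-expressing Th, Slc18a2 and Slc6a3, and keep Dat-low clusters apart. Gate on GFP brightness only if the index data show that it separates them. Otherwise, call any green-only pool "Pitx3-expressing neurons".

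4. Examine a sorted aliquot cell by cell, since even a badly mixed pool would pass your qPCR test. Look for Th-negative cells carrying Nxph4 and Slc17a6, or Gad2 and Slc32a1. Some Th-positive neurons share these markers, so do not reject cells on them alone.

5. For each group, compare its sorted fraction, s, with its tissue fraction, t. Relative recovery is [s/(1−s)]/[t/(1−t)], and a value of one means no bias. Take abundances from the sections, and weight subtype profiles by them if your baseline must be representative.

6. If losses are severe, consider sequencing nuclei, and repeat the comparison on those.

The size of this bias rests on limited evidence and may vary with age, reporter and protocol, so use your own counts for any correction.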